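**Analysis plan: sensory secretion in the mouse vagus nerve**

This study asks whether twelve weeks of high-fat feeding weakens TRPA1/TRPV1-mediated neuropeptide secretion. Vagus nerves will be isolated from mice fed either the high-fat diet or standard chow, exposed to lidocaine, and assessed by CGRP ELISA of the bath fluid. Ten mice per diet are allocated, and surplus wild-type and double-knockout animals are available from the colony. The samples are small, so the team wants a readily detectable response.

**Stimulus.** The starting concentration will be 10 mM, and a weak signal will not in itself justify raising it. In mouse sciatic nerve, more than 90% of the response to 10 mM disappears when either channel is missing. At 30 mM, normal nerves secrete less and channel-deficient nerves secrete more, through a separate mechanism supplied partly by intracellular calcium. Even complete channel loss is then concealed, so a real dietary effect could be reported as no effect. Undiluted 1% and 2% clinical solutions, about 37 and 74 mM, are also excluded.

**Calibration.** Sciatic nerve behaviour cannot be assumed for the vagus, and the concentration at which the second mechanism begins is unknown. Using the surplus animals, we will require clear wild-type release and essentially none from double knockouts. Persistent release in calcium-free buffer would be a further warning. If 10 mM fails, alternatives will be judged by how much of the response depends on the channels.

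**Collection.** Subject to that check, we will proceed as follows.

1. We will prepare carbogen-gassed synthetic interstitial fluid (SIF) with 1.5 mM calcium.
2. We will add 2.71 mg/mL anhydrous lidocaine hydrochloride to one portion and verify pH 7.4.
3. Nerves will rest in SIF for 30 minutes at 32°C.
4. Each will spend five minutes at 32°C in each of two SIF baths, the lidocaine bath and a final SIF bath. None will be restimulated, because of possible desensitisation.

**Analysis.** The outcome is ELISA-measured CGRP in the lidocaine bath minus that in the second SIF bath. Each mouse will contribute one value, and diets will be compared by a Mann–Whitney test.

**Interpretation.** A reduction will be reported as weaker channel-mediated secretion. We will not assign it to one channel, because their contributions are not additive and losing either may remove almost the entire response.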